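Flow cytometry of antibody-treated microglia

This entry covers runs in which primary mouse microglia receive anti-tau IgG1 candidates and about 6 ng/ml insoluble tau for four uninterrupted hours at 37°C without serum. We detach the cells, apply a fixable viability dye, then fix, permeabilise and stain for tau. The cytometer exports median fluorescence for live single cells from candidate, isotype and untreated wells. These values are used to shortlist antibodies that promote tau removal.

1. Subtract untreated fluorescence and calculate R = candidate/isotype within each preparation, because baselines vary.
2. Shortlist by highest 1 − R. The cytometer sees only undegraded tau, and Fcγ receptor engagement can roughly halve that amount. Complexes that miss these receptors still accumulate and can double it, so choosing bright samples can reward poor clearance.
3. Retest hits as effectorless variants or with anti-CD16/CD32, because masking or blocked entry also dims cells. Expect a rebound. The supporting evidence is limited and comes from imaging, so confirm this direction on the cytometer.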